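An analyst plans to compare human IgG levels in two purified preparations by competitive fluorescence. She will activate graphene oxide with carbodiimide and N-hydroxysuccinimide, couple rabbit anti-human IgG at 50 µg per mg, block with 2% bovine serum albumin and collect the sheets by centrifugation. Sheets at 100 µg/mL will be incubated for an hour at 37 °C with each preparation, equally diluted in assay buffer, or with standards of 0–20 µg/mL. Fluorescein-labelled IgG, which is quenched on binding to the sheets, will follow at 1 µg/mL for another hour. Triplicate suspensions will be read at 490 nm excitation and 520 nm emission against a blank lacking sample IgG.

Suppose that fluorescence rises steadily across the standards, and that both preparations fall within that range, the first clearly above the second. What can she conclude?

She can conclude that the first preparation contains more human IgG than the second. She can estimate each concentration by reading its mean fluorescence from the standard curve and multiplying by the dilution factor.

The assay works by competition. Unlabelled IgG added first occupies antibody sites on the sheets, leaving fewer for the fluorescein-labelled IgG. More sample IgG therefore leaves more labelled IgG free in solution, where it escapes quenching, and the signal rises.

Graphene oxide at 100 µg/mL does absorb at both 490 and 520 nm, so it will dim even the unbound label. For this to distort the comparison, however, the dimming would have to differ between the preparations, or between them and the standards. Every suspension contains the same amount of the same sheets and the same amount of label, and the samples are purified and equally diluted in assay buffer. Absorption thus reduces all readings by about the same factor, which is already built into the calibration. A constant loss of light also could not produce the steady rise across the standards, which shows that the signal responds to added IgG over the range she needs.

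Both preparations lie within that range and are clearly separated, so the ranking is sound. To say how many times more IgG the first contains, she should divide the interpolated concentrations, since fluorescence in a competitive assay need not be proportional to concentration.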